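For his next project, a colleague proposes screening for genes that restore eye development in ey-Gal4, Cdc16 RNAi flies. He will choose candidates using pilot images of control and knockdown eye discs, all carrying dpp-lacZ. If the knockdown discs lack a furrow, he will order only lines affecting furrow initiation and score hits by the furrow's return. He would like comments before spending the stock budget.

The screen risks targeting the wrong process. In eye discs, partial Cdc16 knockdown impairs furrow progression, and it takes the addition of dpp-lacZ to abolish the furrow. Reporter controls still form one and give no warning. His hits might therefore merely undo the reporter's contribution.

The pilot should compare knockdown siblings with and without dpp-lacZ, grown at one temperature with scope for the defect to worsen, and scored by furrow anatomy and Elav staining. Hold the order, then choose candidates to fit the phenotype of the reporter-free flies.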